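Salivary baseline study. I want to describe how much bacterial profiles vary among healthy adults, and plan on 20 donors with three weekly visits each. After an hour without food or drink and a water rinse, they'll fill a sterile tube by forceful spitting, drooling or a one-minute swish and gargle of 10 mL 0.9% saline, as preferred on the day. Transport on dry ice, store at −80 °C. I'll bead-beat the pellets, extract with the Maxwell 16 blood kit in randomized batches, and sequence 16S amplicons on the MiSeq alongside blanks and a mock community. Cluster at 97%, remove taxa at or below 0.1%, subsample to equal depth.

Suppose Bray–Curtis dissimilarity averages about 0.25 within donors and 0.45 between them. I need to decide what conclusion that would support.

Let's imagine that we conclude donors have distinctive profiles and turn out to be wrong, despite clean blanks and an accurate mock community. Those controls never pass through a mouth, so collection is the first place to look. Gargling could recover more throat organisms than drooling, and a donor who always chose one method would carry its signature through every visit.

How large would that effect have to be? It would need to raise dissimilarity from 0.25 to 0.45 on average, even though many donor pairs share a method. Yet all three methods mainly collect the same pool of organisms shed from the tongue and mucosa, and dilution with saline does not itself change proportions. A modest shift is plausible, but one that large is unlikely. Where donors switch methods, the effect is already inside the 0.25 and makes them look less stable. Recording the method lets us confirm this using same-method pairs.

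The other unseen step is freezing before pelleting. Fragile cells could lyse and lose their DNA to the supernatant, perhaps more in saline than in whole saliva. However, one freeze should leave most bacterial DNA in the pellet, and every sample gets that treatment. It could shift some taxa, but is unlikely to create a donor difference of this size.

We can therefore conclude that healthy adults have individually distinctive salivary profiles that are relatively stable over the two weeks spanned, with people differing more from each other than from themselves. The 0.25 includes collection and technical variation as well as real weekly change, and the two averages are not a partition of variance. The conclusion applies to the relative abundances of the commoner taxa at 97% clustering, for which one sample gives a reasonable short-term baseline.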